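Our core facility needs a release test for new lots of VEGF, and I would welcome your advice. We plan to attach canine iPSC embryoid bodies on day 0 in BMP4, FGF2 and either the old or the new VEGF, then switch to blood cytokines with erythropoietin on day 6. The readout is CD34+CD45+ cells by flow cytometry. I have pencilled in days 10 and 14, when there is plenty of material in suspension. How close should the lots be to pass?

Change your sampling days before setting a tolerance, because good and bad lots could both read near zero. In these dog cultures, the double-positive population shows up around the cytokine switch and may be lost by day 9, while erythroid cells go on filling the medium. Centre the test on day 7. The window is not established across lines, so first run both lots with daily staining from day 5 through day 9, including the attached cells. Compare viable cells per well times the double-positive fraction, and base your tolerance on replicate variation at the reference lot's peak.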